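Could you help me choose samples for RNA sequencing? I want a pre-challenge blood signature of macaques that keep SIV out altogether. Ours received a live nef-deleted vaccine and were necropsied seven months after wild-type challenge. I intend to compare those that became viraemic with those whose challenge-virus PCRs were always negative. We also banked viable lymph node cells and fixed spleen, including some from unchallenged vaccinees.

Settle the groups first, because your PCR-negative animals may include some that caught the virus and contained it.

1. Test their node T cells against Nef peptides unique to the challenge strain, subtracting medium-only background.
2. Stain spleen for wild-type Nef and score it blind.
3. Treat a reproducible signal in either assay as probable controlled or cleared infection. Sequence those animals as a third group, distinct from viraemic and entirely negative ones.

Neither assay has established accuracy, so run your unchallenged vaccinees alongside. Label the entirely negative group "no evidence of infection".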